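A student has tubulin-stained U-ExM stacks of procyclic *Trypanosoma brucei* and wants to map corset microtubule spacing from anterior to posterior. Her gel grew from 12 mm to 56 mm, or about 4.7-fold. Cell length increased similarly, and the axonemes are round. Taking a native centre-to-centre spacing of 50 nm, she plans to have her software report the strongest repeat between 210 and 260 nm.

**1. Will her window contain the corset's period?**

It probably will not. Although 50 × 4.7 is 235 nm, she should expect about 300 nm, an apparent sixfold expansion. Her checks describe the gel, the whole cell and the axoneme, but structures within one cell can expand differently.

**2. How should she choose the window?**

She should measure first. For about ten flat patches near the coverslip, she averages just the corset planes and computes two-dimensional Fourier transforms. She searches across the stripes at 0.8–2 times the prediction, about 190–470 nm, recording the dominant band as period = 1/frequency. Transforming that band back should restore the stripes, while everything else should largely lack them. She centres her window on the measured mean and covers the variation, probably with about 240–380 nm.

**3. What should she report?**

She should give the measured period, the apparent local factor (period/50 nm) and the gel factor. Dividing by 4.7 would not reliably give native spacing. Support for 300 nm across protocols is thin, so her own patches decide.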